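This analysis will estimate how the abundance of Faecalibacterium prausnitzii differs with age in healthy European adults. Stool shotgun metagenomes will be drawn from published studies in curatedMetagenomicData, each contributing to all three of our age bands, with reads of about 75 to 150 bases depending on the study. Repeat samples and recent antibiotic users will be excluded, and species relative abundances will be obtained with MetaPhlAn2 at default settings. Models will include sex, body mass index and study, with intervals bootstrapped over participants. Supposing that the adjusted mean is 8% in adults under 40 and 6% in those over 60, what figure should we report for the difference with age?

The age contrast will be taken from the adjusted model, so it will compare older and younger adults after accounting for sex, body mass index and study.

Read length varies between studies, and shorter reads can map somewhat differently to the marker genes used by MetaPhlAn2. To create an age difference, however, read length would have to track age within studies, since differences between studies are absorbed by the study term. Here it is a property of the study, and every study contributes to all three age bands, so younger and older participants share the same technical effect. A proportional bias could slightly rescale the gap, but would leave the ratio between bands essentially unchanged. No further correction for read length is needed.

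Subtracting the adjusted means gives 6% minus 8%, or minus 2 percentage points, and their ratio is 0.75. The 95% interval for each figure will come from recalculating it in every bootstrap sample of participants, and the adjusted mean for the middle band will be shown alongside. The result will be described as a difference between age groups in the species' share of the microbial community.

We will report that the adjusted mean relative abundance of F. prausnitzii is 2 percentage points lower in adults over 60 than in those under 40 (6% versus 8%), equivalent to 25% lower in relative terms, together with the bootstrap intervals.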